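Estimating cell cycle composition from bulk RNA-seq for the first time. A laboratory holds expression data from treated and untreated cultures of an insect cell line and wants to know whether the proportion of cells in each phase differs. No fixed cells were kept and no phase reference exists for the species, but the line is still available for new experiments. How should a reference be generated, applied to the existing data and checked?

The best approach is to sort the same line by DNA content, sequence the fractions and use them to deconvolve the existing data. If the treatment can be repeated, do that first and measure phases directly by flow cytometry, since this may answer the question without sequencing.

For the reference, grow three independent exponential cultures under the original conditions. Stain live cells with Hoechst 33342, starting around 5 to 10 µg/mL for 30 to 60 minutes at their growth temperature. Exclude dead cells and doublets, then collect roughly 100,000 cells each from G1, S and G2/M, plus a stained, unsorted sample. Check ploidy first, because insect lines often contain tetraploid G1 cells that overlap diploid G2. If live staining resolves poorly, try methanol fixation and DAPI, confirming RNA quality. Match the original library method and aim for 20 to 30 million reads per sample.

Process old and new reads identically. Select a few dozen reproducible markers per phase, checking that orthologs of PCNA and cyclin B behave sensibly. Fit each bulk sample by non-negative least squares using normalized, unlogged expression. The resulting weights are shares of RNA, so record RNA yield per sorted cell, divide each weight by that yield and rescale to sum to one. Compare treatments across biological replicates.

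To check the method, build the reference from two cultures and test it on known mixtures from the third, and on unsorted samples with measured DNA profiles. The errors show how small a shift you can credibly detect. Expect S phase to be the least certain, and differences between groups to be more reliable than absolute percentages.

The main risk is that treatment changes marker expression within a phase, or induces a resting state missing from the reference. Poorer fits in treated samples, or disagreement between marker subsets, are warning signs. In that case, sort treated cells too and keep only markers that behave alike in both conditions.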